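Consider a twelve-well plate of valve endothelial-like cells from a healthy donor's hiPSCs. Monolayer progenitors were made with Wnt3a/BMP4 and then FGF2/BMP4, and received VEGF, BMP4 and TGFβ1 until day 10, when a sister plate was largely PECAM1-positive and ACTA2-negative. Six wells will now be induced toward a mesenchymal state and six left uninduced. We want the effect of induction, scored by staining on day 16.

Let b be the starting mesenchymal fraction, d its gain without induction, and I the final induced fraction. The measured effect is I − (b + d). Day-10 staining reveals only b. After specification with BMP4 and TGFβ1, d can be large by day 16 even when b is tiny, hiding much of the effect.

To keep d small, specify these progenitors in E6 with only 100 ng/mL VEGF, and continue that dose in controls. Since results and drift timing vary between labs, estimate your own d by staining uninduced wells on both days.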